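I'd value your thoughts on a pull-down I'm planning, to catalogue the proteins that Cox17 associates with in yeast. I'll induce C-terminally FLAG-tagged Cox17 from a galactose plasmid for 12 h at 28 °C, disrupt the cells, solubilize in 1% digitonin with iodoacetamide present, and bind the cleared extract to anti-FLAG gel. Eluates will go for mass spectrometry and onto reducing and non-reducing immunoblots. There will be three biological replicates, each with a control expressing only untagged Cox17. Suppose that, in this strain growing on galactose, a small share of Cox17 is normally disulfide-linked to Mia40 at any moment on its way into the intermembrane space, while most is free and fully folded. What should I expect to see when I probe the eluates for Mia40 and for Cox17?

Let's start with the tag, since FLAG is a sizeable, charged addition to an 8 kDa protein. To erase the Mia40 signal, it would have to nearly abolish recognition. Mia40 recognizes an internal helix and cysteine, which a C-terminal tag leaves intact, so that is unlikely. We would check complementation of a cox17 deletion before trusting the catalogue's copper-delivery partners.

Next, could our handling break or create the linkage? Iodoacetamide caps free thiols without cleaving disulfides, so it protects the adduct, while digitonin releases membrane-anchored Mia40 gently. Some exchange could occur before alkylation, so we should include iodoacetamide during disruption, but folded Cox17 is a poor Mia40 substrate and wholesale scrambling is unlikely.

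Finally, elution with reductant would split the adduct and release antibody chains. Using FLAG peptide without reductant avoids both problems.

We should therefore see Mia40 in the tagged eluates and little or none in the controls. Without reduction, it should run mainly as an adduct roughly 10 kDa above free Mia40, which itself migrates anomalously slowly. The Cox17 blot should show a strong monomer and a much fainter band matching that adduct, possibly needing a long exposure. With reduction, the shared band should disappear, leaving Mia40 at its usual position and monomeric Cox17.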